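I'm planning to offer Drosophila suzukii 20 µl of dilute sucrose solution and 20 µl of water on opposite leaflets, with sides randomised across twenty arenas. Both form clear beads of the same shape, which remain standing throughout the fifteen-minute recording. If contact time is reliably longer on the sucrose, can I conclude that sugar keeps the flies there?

**Best answer**

With any bait-versus-water design, ask whether the control is missing more than the ingredient. If the treatment is also a different kind of object, responses to the object get attributed to its contents. That happens with gels and pastes in assays lasting hours, because these flies linger even on plain agar far longer than on water. Such baits need an agar blank.

Your droplets, though, have the same form and both last the whole recording. Water is exactly your bait with the sucrose left out, so there is no extra object to take the credit.

So yes, that result would show that adding sucrose prolongs contact under your conditions. Keep the water blank, compare contact times within arenas, and report the effect with its confidence interval.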